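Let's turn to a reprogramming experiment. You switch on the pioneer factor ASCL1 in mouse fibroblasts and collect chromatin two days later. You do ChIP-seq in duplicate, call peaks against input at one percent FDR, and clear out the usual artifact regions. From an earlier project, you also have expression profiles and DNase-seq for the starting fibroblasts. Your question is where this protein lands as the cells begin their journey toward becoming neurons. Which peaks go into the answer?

With many transcription factors, I would tell you to get out that DNase map and keep only the peaks that overlap it. If a protein needs open DNA, then a peak in closed chromatin is suspect, even when it passes a strict statistical cutoff. Such peaks are mostly distal, they tend to fail when you test them by qPCR, and they leave you with enhancers that were never bound.

But think about which protein we induced. ASCL1 is a pioneer. It can engage sites in closed chromatin and help open them. A site that was inaccessible in the starting fibroblasts and is occupied two days later is just what you set out to find. Remove those sites, and you have removed much of your answer.

So here you do the standard analysis. Take the significant peaks that reproduce between your duplicates, keep them whether or not they were open beforehand, and go on to motifs and nearby genes. Confirm a handful by ChIP-qPCR, as you normally would. The fibroblast map is simply annotation, telling you what each site looked like before ASCL1 arrived.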